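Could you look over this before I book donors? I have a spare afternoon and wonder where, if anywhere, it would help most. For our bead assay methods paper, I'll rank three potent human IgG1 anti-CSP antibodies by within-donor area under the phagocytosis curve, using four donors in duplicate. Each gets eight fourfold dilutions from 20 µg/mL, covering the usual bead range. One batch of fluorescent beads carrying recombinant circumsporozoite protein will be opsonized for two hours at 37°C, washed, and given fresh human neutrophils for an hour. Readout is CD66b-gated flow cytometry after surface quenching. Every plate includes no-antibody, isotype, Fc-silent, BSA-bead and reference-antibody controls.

Eight fourfold dilutions from 20 µg/mL reach about 1.2 ng/mL, so the curves span more than four orders of magnitude. Suppose they separate cleanly, with the same antibody on top in every donor. What besides better opsonization could put it there?

Beads stuck to the outside of neutrophils could, but surface quenching addresses that. Uptake unrelated to Fc engagement would appear with the Fc-silent control, and binding to the bead or blocking protein would be exposed by the BSA beads. Coating differences cannot favour one antibody when all share a single batch. A particularly active donor would lift all three curves, which the within-donor comparison accommodates, and the shared IgG1 subclass limits the scope for receptor genotype to reorder them.

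Could the winner simply bind the CSP repeats more avidly, or cross-link some beads? It could, but those properties contribute to how an antibody performs in a bead assay. They would matter more if you were claiming a mechanism or protection against sporozoites, and your ranking requires neither claim.

Now suppose the three areas come out alike. With potent antibodies, the obvious worry is that every well sits on the plateau. Yet around a nanogram per millilitre there should be little antibody on each bead, so the series is very likely to include the rising part of each curve, where potency differences show. Might excess antibody suppress the top of the curves by occupying neutrophil Fc receptors? The wash removes free antibody before the cells arrive. Unresponsive neutrophils or poorly coated beads could flatten everything, but the reference antibody would then fail against the no-antibody and isotype wells, so you would not mistake that for a tie.

Four donors may leave two close antibodies unresolved. That would be a reportable result, and an afternoon's pilot would do little to sharpen it. A range-finding run would likewise only preview what the full titration already measures.

I see nothing here that needs your spare afternoon. Book the donors and run the assay as designed.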